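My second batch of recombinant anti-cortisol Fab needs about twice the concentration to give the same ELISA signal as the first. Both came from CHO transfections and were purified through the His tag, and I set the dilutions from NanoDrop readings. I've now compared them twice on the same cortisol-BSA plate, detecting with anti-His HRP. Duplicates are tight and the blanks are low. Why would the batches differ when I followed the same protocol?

My best bet is that less of the A280 in batch two is correctly paired Fab. The NanoDrop counts all protein, and nickel resin captures CHO host proteins and tagged but unpaired chains too. If the second transfection expressed less well, the same protocol would give you a dirtier eluate. Light chain dimer is a particular suspect if your tag is on the light chain. If it is on the heavy chain fragment (Fd), some sequences also give inactive Fd homodimers, especially when light chain runs short.

Run 2 to 3 µg of each batch, by NanoDrop, side by side on a Coomassie gel, reduced and non-reduced. Expect about 45 to 50 kDa intact and two closely spaced chains near 25 kDa after reduction. A weaker Fab band with extra bands indicates contaminants, while unequal chains suggest dimers, which can otherwise pass for Fab. Non-reduced intact mass will identify them if the gel is unclear. CH1 affinity resin removes both host proteins and light chain dimers. It retains Fd dimers, so for those try light chain affinity resin or more light chain plasmid. For future nickel runs, use less resin and wash with 20 to 30 mM imidazole.

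Next most likely is the reading itself. Leftover imidazole, nucleic acid or scattering can inflate A280, giving a weaker but clean gel lane. Desalt both batches into PBS, spin, and reread against that buffer with the same extinction setting. A260/A280 should be around 0.5 to 0.6, with almost no absorbance at 320 nm.

If the lanes match, compare them by size exclusion. Aggregated Fab can bind cortisol-BSA with greater avidity and carries several tags, so batch one could be misleadingly strong, especially after longer storage. Retest the monomer fractions at equal concentrations.

Finally, partial loss of the His tag after purification would lower the signal without affecting binding. Repeat the ELISA with an anti-Fab or anti-light chain conjugate for the appropriate species. If the curves converge, keep that detection reagent.

If batch two simply contains less Fab, you can use it at a corrected concentration. Freeze single-use aliquots of one monomeric batch as the reference for future preps.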